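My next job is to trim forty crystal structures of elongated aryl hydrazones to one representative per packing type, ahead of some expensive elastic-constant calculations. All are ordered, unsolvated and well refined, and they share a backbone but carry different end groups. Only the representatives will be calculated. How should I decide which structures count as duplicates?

Unreliable coordinates would normally be my first concern, but these refinements are good.

What gives me pause is discarding whole objects on the strength of a resemblance. Matching routines report what they find in common, and what they skip or never reach doesn't count against the match.

If I use XPac, alternate molecules alone can earn a 3-D construct. If I use Mercury, its default 15 may fit inside a double layer of these long molecules and miss a change in stacking. Either would leave me too few packing types, and I might throw away just the structure that shears differently.

I'll therefore require two things before merging any pair. The XPac construct, built on backbone atoms, must include every molecule. A Mercury cluster of 20 to 30 must also overlay in full, with molecular differences allowed and starting tolerances of 20% and 20°. I'll look at each overlay to make sure it crosses into the next double layer. Where only a subset or layer matches, both structures stay in the queue.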